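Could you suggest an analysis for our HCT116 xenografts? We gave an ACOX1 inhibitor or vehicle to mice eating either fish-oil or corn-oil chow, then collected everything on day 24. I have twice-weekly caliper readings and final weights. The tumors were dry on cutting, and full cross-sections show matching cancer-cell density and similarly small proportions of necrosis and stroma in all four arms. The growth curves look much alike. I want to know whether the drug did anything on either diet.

Use the volumes and weights you already have. Size can conceal a response when a diet and drug leave fluid, dead tissue or stroma in place of cancer cells, and fish oil with ACOX1 inhibition can do that. Your tumors, however, were dry and had matching composition across full sections. A gram of tumor therefore represents about the same amount of cancer in every arm.

Start by plotting each animal's growth curve. Fit log volume with a mixed model containing time, diet, drug and their interactions, allowing for repeated readings from each mouse. Then analyze log final weight with diet, drug and a diet-by-drug term, using one value per animal. Keep whichever endpoint you originally specified as primary.

For each diet, report the treated-to-vehicle ratio with its 95% confidence interval. Use the interaction to judge whether diet changes the response. If the intervals include one, say that you detected no effect at this dose and duration, and state how large a benefit they still allow.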